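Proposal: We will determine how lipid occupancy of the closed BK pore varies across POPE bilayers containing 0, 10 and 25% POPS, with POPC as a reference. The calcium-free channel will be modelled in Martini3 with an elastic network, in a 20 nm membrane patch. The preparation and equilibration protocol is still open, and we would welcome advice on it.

Review: Your series varies the surroundings of a protein that has little freedom to change state. Equilibration may then leave it wherever it began, and the trend you measure may hold only there.

This pore will begin wet and may stay so, possibly because the network blocks the changes that usually dry it atomistically. You risk understating occupancy and publishing a POPS dependence that belongs to an intermediate.

Prepare all four membranes in both hydrated and water-excluded forms. Drying increases lipid entry in BK and could flatten your trend, although the evidence doesn't cover the whole series. Clear the cavity of water and keep water beads outside a sphere of roughly 1.1 nm radius, centred on a pore-lining backbone ring. Restrain the backbone at about 1 kJ/mol/nm² in both forms, check alignment and water counts, and sample tens of microseconds each. Then plot occupancy against POPS content as separate wet and dry curves.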